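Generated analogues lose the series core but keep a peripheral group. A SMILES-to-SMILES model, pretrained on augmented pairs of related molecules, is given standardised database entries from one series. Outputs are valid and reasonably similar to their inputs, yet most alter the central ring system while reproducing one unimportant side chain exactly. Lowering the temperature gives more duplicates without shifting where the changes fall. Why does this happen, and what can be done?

The likeliest cause is that your input SMILES begin with that side chain. Standardised entries tend to present a series in the same atom order, and the model can favour copying the beginning while editing the rest, probably because it writes left to right and aligned training pairs often share their openings. It has no idea which part you consider the core. Lowering the temperature only sharpens that preference, hence the duplicates.

To test this, write a few compounds core first: generate many randomised SMILES and keep the one that completes the core soonest. RDKit's rootedAtAtom option alone is not enough, because the string can leave the core early. Sample about 100 outputs per string and compare core retention with the originals. Make sure preprocessing does not canonicalise them again, though a model trained only on canonical strings may do worse with reordered ones.

- If retention improves, write every input core first. If you control decoding, also force the core tokens as the output's prefix, checking that this does not freeze a position you want varied.
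- If the core changes regardless, the training pairs probably reward scaffold replacement. Use a checkpoint trained on pairs sharing a scaffold, or fine-tune on such pairs.
- If the core must always survive and a prefix cannot secure it, switch to a scaffold decoration model or R-group enumeration, which preserves it by construction.

Whichever route you take, deduplicate on canonical SMILES and apply a core filter that you have checked against the inputs. Judge success by the number of unique analogues retaining the core, since even 10% retention can be ample when sampling is cheap.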